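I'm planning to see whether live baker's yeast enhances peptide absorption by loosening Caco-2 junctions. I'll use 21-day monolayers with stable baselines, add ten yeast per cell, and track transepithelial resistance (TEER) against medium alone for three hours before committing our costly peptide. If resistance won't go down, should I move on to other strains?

Most people would first question the monolayers' maturity, but their age and stable baselines answer that. I'd look instead at comparing a whole suspension with nothing, since a carrier can register in an assay independently of what it carries. In rodent malaria parasites, the protein used to hold candidate activators on DNA can itself switch on a reporter gene.

Here the yeast cells carry whatever loosening activity exists, and they raise TEER nonspecifically for about six hours, possibly as they sediment. You could reject strain after strain, including one that really opens junctions.

Keep your strain for now, because an early high reading doesn't show a closed barrier. Add Lucifer Yellow at 1 mg/mL apically with the yeast and read the basal side hourly from the start, for seven hours at minimum. Use TEER only where yeast are absent. Commit the peptide if dye gain reliably exceeds the control's and a cell-death assay stays at background.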